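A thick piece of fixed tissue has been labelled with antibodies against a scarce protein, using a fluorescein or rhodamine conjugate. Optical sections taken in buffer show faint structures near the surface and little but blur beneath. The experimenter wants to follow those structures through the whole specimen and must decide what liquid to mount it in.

Recorded signal depends on both the light a dye emits and the fraction that survives the tissue, and the mountant changes both. Write this approximately as S(z) = B × T(z), where S is background-subtracted signal, B is brightness and T is transmission at depth z.

Matching refractive index raises T. Standard RIMS does so with 80-88% w/v iohexol. However, iohexol and related iodinated contrast agents lower B for xanthene dyes, including fluorescein, rhodamine and Alexa Fluor 488. The loss grows with iohexol concentration, which a faint label can ill afford.

Since other solutes can also raise the index, it follows that they should replace much of the iohexol. OPTIClear combines 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, at pH 7-8, giving an index of 1.47-1.48. Dimming is reduced, though some remains.

Its size must be measured for each dye. Near the surface T approaches one, so S(medium)/S(buffer), for identical structures and settings, estimates the brightness retained. Choose the medium with the highest ratio that still reveals your deepest required plane.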